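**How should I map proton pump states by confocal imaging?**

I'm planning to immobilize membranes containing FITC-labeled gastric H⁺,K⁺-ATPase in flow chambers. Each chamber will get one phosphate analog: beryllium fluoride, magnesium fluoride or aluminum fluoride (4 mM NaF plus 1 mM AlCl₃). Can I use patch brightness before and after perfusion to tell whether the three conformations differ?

**Best answer:** You can for two of them. That aluminum mixture darkens this labeled enzyme substantially, presumably by interfering with the readout, so treating dark patches as a new conformation is unsafe.

Give a reference chamber 5 mM MgCl₂ and 5 mM phosphate to make true E2P, and compare the beryllium and magnesium chambers with it. Correct for bleaching, because you're looking for small changes: about 8% up for E2P and beryllium, and 8% down for magnesium. Skip the aluminum chamber, and pursue that state with a structural method or a radiolabeled antagonist.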